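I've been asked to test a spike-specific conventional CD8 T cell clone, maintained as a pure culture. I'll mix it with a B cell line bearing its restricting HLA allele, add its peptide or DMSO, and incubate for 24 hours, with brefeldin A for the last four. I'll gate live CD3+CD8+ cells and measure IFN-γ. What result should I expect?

Failed presentation would be the obvious fear, but the B cells have the right HLA allele. I pause longer over letting one cytokine identify my responders, since a marker overcounts whenever another population in the sample shares it.

In blood mononuclear cells, that happens by 24 hours. IFN-γ from specific cells sets off mucosal-associated invariant T, γδ and NK cells, which can become most of the producers. Neither DMSO subtraction nor CD69 gating removes them, so there I would exclude those lineages or stop at about eight hours.

But those cells have to be in the well. Mine will hold one clone and a B cell line, and the CD3 gate drops the B cells. Every T cell left has the same specificity. If the clone is functional, I expect a clear IFN-γ+ population with peptide and little with DMSO. I'll keep the schedule and gates, subtract the control, and report the percentage of the clone responding.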